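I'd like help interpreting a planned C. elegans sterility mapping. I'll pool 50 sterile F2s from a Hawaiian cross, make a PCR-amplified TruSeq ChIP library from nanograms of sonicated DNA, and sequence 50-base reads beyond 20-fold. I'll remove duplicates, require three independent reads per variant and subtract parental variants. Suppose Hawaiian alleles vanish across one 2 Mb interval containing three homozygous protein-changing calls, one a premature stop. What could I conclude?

Selecting sterile F2s fixes the mutant parent's alleles around a recessive causal mutation, while unlinked regions stay roughly half Hawaiian. A single region of depletion across 100 pooled chromosomes is therefore strong evidence of linkage.

Could amplifying so little DNA leave gaps that hide the real mutation? The library would have to come from very few molecules, but one nanogram holds roughly 10,000 copies of the worm genome. Even with substantial preparation losses, that comfortably supports 20-fold coverage, and duplicate removal stops PCR copies from posing as independent evidence. At that depth, the great majority of unique coding sequence should clear your three-read threshold. Patchy amplification also wouldn't selectively erase Hawaiian alleles across 2 Mb.

You could conclude that the sterility mutation maps to that interval and that the premature stop is your leading candidate, especially if it truncates much of the protein. All three variants are inherited together, so confirm the stop by Sanger sequencing, then establish causation through rescue or failure to complement an independent allele.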